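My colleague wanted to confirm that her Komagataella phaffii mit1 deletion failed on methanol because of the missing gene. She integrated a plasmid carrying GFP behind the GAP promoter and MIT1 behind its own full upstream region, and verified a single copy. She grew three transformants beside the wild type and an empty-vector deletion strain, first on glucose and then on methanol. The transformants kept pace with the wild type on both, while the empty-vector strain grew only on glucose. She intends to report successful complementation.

Her conclusion is sound, and she can write it up as planned. A single restored copy of MIT1 becomes a concern when GAP drives it and the cell has no other source of the activator. The native gene is strongly induced by methanol, whereas supply from GAP can drop, leaving too little Mit1 for full expression of alcohol oxidase and dihydroxyacetone synthase. Such a strain grows slowly and calls for a copy number series with formaldehyde measurements.

On this plasmid, GAP drives only the fluorescent marker. MIT1 keeps its own promoter, so the cause of that shortfall is absent. Her copy number check also rules out surplus activator from multiple integrations.

The ordinary reading therefore applies. She tested growth on methanol, where the gene is needed, the empty vector shows that the backbone does not rescue, and agreement among transformants argues against a quirk of one clone. She should plot the curves, give growth rates with their spread, and state the promoter and copy number. No further strains are needed.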